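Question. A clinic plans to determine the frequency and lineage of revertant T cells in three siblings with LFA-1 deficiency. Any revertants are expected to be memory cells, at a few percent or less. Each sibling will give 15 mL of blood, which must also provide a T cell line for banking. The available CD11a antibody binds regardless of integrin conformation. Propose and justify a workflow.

Model answer. One might fear that activation state would distort the staining, but this antibody recognises resting and active integrin alike.

The real decision arises because one sample must be both measured and propagated. Propagation weights every subpopulation by its own growth, so a frequency measured afterwards may bear little relation to the original.

The direction of the error has to be learned by observation. Limited evidence in LFA-1 deficiency shows that revertant memory cells can remain undivided with PHA or CD3/CD28 while deficient cells multiply normally. Just 20-fold expansion would then turn 2% into about 0.1%. Measurements on the lines would grossly underestimate mosaicism, and could miss it in all three siblings.

Each sample should therefore be split before stimulation. One portion is stained uncultured for CD11a, CD3, CD4, CD8, the γδ receptor, and naive and memory markers, giving the frequency within each subset. A second is sorted into positive and negative cells for direct sequencing, with no reliance on expanding the positives. Only the third starts the line. That line should be restained when finished and, if negative as expected, banked as deficient material, with any spare uncultured cells frozen for later work on the revertants.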